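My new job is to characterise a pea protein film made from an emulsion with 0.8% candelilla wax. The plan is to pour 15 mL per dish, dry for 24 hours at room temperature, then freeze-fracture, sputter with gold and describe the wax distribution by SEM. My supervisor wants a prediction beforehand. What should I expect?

I need separate predictions for the picture and the film, because I'd be reading chemistry from terrain. A buried bead leaves a bump or socket when its surroundings crack. Two flat zones in close contact may leave no seam.

I therefore expect a compact matrix with wax globules and no layers, which would tempt me to write "dispersed". Yet the film may well have three layers, with the wax-rich outer ones missed, probably for want of relief. I couldn't have guessed the bottom one from buoyancy, but it can form in this system.

To find out, I'll put Sudan III in the wax before emulsifying and look for red bands in cross-sections, using differential interference contrast at about 200× and a wax-free comparison. I'll also scan several fields of the top and underside by SEM at 1000–2500×. Until then, my report will say that unresolved layers do not exclude wax enrichment at either surface.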